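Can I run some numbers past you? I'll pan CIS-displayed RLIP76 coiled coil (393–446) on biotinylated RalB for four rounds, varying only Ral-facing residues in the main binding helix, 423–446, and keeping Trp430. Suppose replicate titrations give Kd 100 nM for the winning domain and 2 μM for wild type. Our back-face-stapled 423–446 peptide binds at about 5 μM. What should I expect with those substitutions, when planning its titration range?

Your domain gains twentyfold, about 1.8 kcal/mol. Carrying that into the 5 μM peptide predicts 250 nM.

The main risk is that the gain depends on the partner helix, which the peptide lacks. However, you are varying only Ral-facing residues within the retained helix, Trp430 stays, and the staple is on the opposite face. The parent peptide also binds only 2.5-fold more weakly than the domain, about 0.5 kcal/mol, suggesting that it already reproduces most of the interaction. Some gain could be lost through fraying or altered geometry, but losing all of it is less likely.

The tighter binding could also cause depletion in your titration. A fixed partner at micromolar concentration, acceptable for the parent, would now be well above Kd and give a largely stoichiometric curve. At 25 nM or less, the distortion is small.

I would plan around 250 nM, with roughly 0.1 to 1 μM being unsurprising. Twelve threefold dilutions from 30 μM, solubility permitting, reach about 0.2 nM and cover both a better result and no improvement. Keep the fixed partner around 10 to 25 nM, or fit explicitly for depletion, and run the parent peptide alongside.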